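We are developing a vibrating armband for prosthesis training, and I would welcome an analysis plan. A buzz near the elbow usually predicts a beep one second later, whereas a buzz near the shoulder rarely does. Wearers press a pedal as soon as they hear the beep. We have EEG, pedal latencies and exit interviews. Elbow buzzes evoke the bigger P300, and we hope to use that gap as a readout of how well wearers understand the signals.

First find out whether the gap reflects understanding or acting on the buzz. A wearer who understands perfectly may show the enhancement only when readying their foot, so the overall average could understate what they know.

Use successful presses, split by training phase and by whether the wearer could explain the signals. Score posterior amplitude about 300–600 ms after each buzz.

For each wearer, build one-to-one elbow and shoulder pairs with pedal latencies agreeing within 5 ms, then 10, then 15. Average elbow minus shoulder. Count each person's pairs, because those who disregard the armband match most easily.

Next, average the amplitude difference between the fastest and slowest thirds of elbow trials. Compare both results with your existing gap, resampling wearers to estimate uncertainty.

Losing the gap at matched latency while recovering it from speed alone would make this a readout of signal use. In that case, measure understanding by having wearers choose which buzz predicts the beep. A gap withstanding every tolerance supports sensitivity beyond speed. Evidence elsewhere is mixed and touch may behave differently, so run both checks before adopting the readout.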